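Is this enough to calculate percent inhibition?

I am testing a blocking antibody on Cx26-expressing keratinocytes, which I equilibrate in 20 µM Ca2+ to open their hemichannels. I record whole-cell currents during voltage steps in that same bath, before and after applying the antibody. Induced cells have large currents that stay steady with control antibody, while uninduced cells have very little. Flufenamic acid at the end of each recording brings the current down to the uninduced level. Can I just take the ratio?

Yes, once you subtract the background. At a fixed voltage and time within the step, calculate percent inhibition as 100 × [1 − (I_antibody − I_FFA)/(I_before − I_FFA)], where I_FFA is the current remaining in flufenamic acid. Do this for each cell after the antibody effect has leveled off, exclude recordings with drifting seals or series resistance, and summarize across independent cultures.

A 20 µM bath can cause trouble when activity is scored by restoring Ca2+ and integrating a calcium indicator's fluorescence. Most of that signal in keratinocytes comes from a delayed wave, possibly released from internal stores, and too much deprivation beforehand can suppress it.

You are measuring membrane current in an unchanged Ca2+ concentration. Your signal is charge passing through the channels, so it needs no delayed wave, and there is no reason to alter your bath. The steady currents with control antibody argue against rundown, and the uninduced cells support attributing the current to Cx26. Keep 20 µM and go ahead with the analysis.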